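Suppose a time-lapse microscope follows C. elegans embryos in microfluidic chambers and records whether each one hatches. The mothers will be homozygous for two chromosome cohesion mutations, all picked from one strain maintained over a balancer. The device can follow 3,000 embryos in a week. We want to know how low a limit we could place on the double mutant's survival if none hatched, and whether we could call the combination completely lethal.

The usual calculation turns zero hatchlings among n independent embryos into a 95% upper limit of about 3/n, here 0.1%, but wrongly treats that as a limit for the genotype wherever it comes from.

Each embryo has a mother of genotype G, obtained from stock S. The chambers therefore estimate p(G, S), and the chance of seeing no hatching is (1 − p(G, S))^n. Increasing n tightens the limit for S while sampling no other stock.

Dropping S requires survival to be the same across derivations, and that sometimes fails. For mus-81; him-6, mothers from nT1 stocks leave no viable progeny, whereas mothers from hT2 stocks hatch around 15–20% of their eggs. Cohesion mutants may or may not share this behaviour.

So S must vary. After a zero, outcross, recover double homozygotes from balancer-free heterozygotes by genotyping, and follow about ten whole broods beside the original stock's. If a balancer is necessary, use a different one. Recover any hatchlings and test whether they breed.

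We will attach the limit to the named stock and balancer, and declare complete lethality only if the second derivation also gives zero.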